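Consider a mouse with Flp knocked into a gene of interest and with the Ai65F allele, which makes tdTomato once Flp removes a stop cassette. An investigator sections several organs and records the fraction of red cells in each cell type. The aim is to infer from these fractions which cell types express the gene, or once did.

Let p be the fraction that ever expressed the gene, s their chance of recombination, and b the chance of labeling without Flp. Assuming independent routes, the red fraction is R = ps + b(1 − ps).

Reading R as p assumes no background and complete recombination. Yet Ai65F alone can label tracheal, bladder and gut vessels, making background the likelier explanation there. Evidence is limited, so measure b in each organ of matched reporter-only mice, and exclude shared labeling.

Even when b vanishes, R = ps. Because s varies between tissues, assay unlabeled cells before concluding absence.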